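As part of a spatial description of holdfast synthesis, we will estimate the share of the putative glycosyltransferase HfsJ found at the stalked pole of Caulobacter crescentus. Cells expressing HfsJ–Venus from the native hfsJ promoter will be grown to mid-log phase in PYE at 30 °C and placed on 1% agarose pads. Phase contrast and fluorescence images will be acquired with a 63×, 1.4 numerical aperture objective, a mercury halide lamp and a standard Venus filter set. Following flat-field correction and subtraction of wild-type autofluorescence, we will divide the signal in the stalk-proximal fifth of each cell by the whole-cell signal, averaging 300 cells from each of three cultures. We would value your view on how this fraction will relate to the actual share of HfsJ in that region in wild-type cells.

Your measurement follows Venus, so the first consideration is whether Venus stays attached to HfsJ. Free Venus would fill the cytoplasm and pull the fraction towards that region's share of cell volume, a little under 0.2 given the tapered pole. As a rough example, if the true share were 0.60 and a tenth of the fluorescence came from free tag, you would measure about 0.56. Erasing strong localisation would require most of the tag to be released, and nothing here suggests that. An anti-GFP immunoblot would check it, particularly if the signal looks diffuse. The intact tag could also disturb targeting, though native-promoter expression limits overloading of binding sites, and holdfast production with the fusion as the only copy would be reassuring.

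Optical blur is another possible bias. A fifth of a cell is roughly 0.4 to 0.7 μm long, against a resolution of about 0.25 μm. Most light from a polar focus should therefore stay in the correct segment, provided your outline includes the light just beyond the tip. This should cause a modest underestimate of a tight focus and have little effect on a diffuse distribution.

Finally, newly made Venus is briefly dark. Its maturation is fairly fast relative to a generation of roughly 90 minutes, so this would matter greatly only if HfsJ were very short-lived or young molecules occupied a distinctly different location.

I would expect your fraction to be a reasonable estimate of the actual share, with any strong polar enrichment slightly understated. A value near 0.2 would mean no appreciable enrichment, while one well above it would indicate concentration at the stalked pole. Report it as an average over cells with an identifiable stalked pole, since swarmers lack one and the remaining cells span several stages of the cycle.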